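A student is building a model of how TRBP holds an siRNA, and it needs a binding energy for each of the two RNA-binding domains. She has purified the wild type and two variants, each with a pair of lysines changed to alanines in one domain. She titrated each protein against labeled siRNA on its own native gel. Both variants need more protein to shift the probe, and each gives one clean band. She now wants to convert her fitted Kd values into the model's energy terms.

**Question 1. What must she know before converting the constants?**

She must know how many proteins each complex contains. Disabling one domain of a self-associating protein such as TRBP can weaken binding yet enlarge the complex, apparently through multimerization. One clean band therefore need not be 1:1. If she compares a mutant multimer with a wild-type monomer, her energy terms will include changes in assembly. She cannot simply correct for this, because avidity could tighten apparent binding while sequestration of protein could weaken it.

**Question 2. How can she find out?**

She should titrate all three proteins side by side, from subnanomolar to micromolar, against trace RNA. Low and high wild-type concentrations mark its complexes, and a slower mutant band is a warning.

Since charge and shape also affect migration, the main test is gel filtration at three or more protein concentrations spanning each binding transition, with immunoblots to locate the protein. A steady peak suggests a defined complex, while rising mass suggests multimers. She needs an RNA-only run, because duplexes can elute as though heavier than they are, and a protein-only run to see whether assembly requires RNA. These sizes are approximate, so ambiguous cases call for light scattering.

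She should also add increasing unlabeled RNA to preformed complexes. A faster complex suggests that extra protein is moving onto the competitor. Direct release of probe fits either a 1:1 complex or a stable oligomer.

**Question 3. Which numbers belong in the model?**

Only complexes of matching stoichiometry yield a domain contribution through ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], where R is the gas constant and T is absolute temperature. Otherwise, she should report apparent Kd values with sizes and cross-check using isolated domains or deletions verified to be monomeric. The assembly mechanism is unproven and may depend on tags or buffer, so she must size her own preparations.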